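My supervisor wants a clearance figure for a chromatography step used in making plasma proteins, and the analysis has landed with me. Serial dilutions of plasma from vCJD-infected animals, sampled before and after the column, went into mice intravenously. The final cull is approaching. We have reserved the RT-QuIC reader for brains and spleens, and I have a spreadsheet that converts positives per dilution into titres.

Ordinarily I would call each mouse from its brain and spleen result and subtract the log titres, but that treats every negative as uninfected. Intravenous plasma can leave PrP deposits that only cord immunohistochemistry reveals, or cause transmissible illness with none detectable. Amplification can miss spinal disease too. If the column lets through soluble infectivity that favours these forms, I would credit it with clearance it never achieved.

The essential change is at necropsy. I need the whole cord from each mouse at each dilution, even the old ones that seem fine, with all three levels fixed and stained for PrP. I also need weakness logged beforehand, and blinded brain and cord lesion scores against same-age mice given clean plasma.

Specific deposits will count as infection. Unexplained signs or lesions will stay suspected whatever the reader says, pending other diagnoses or bioassay. Negatives without cord sections go down as indeterminate.

Then I'll fit titres and intervals using reader positives, all infections, and infections plus suspects. Evidence for these forms is slim and says nothing about our column, so seeing whether clearance drops across those fits is my check.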